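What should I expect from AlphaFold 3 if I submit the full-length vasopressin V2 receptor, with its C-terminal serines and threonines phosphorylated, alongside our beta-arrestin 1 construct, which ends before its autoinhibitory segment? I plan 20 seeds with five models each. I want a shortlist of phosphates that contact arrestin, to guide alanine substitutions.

Your input includes a flexible piece that could imitate a binding partner. That misleads when a condition is supposed to be partner-free, because the system quietly provides what was withheld. In predictions of a lone receptor, the disordered tail can enter the effector cavity and probably favours opening, which is why people remove it for those comparisons.

You, however, are supplying the partner and asking how the tail binds it. There is no empty baseline to spoil, and the full-length receptor is the right input.

Expect plausible models to lay a phosphorylated stretch along the positively charged groove of arrestin's N-domain, perhaps with different phosphates engaged in different seeds. Run it as planned and list the contacts that recur, without reading their frequencies as real occupancies. Then test those substitutions in an arrestin recruitment assay.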